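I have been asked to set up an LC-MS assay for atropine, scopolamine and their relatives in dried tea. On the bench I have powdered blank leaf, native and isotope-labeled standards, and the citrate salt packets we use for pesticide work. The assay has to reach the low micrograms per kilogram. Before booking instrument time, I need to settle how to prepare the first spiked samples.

Most people would wet the powder first, as they do for pesticides. I expect that to shrink my peaks markedly. The uncharged fraction of a base is 1/(1 + 10^(pKa − pH)), so at pH 5 to 5.5, atropine (pKa about 9.8) and scopolamine (about 7.6) are over 99% charged. They would probably sit in the aqueous layer that I throw away.

So I will leave the water out. I will add labeled standards to 2.5 g of powder, pour on 20 mL of acetonitrile, vortex for a minute and shake for 30 minutes. Then I will mix in about 1.6 g of the salts, centrifuge and clean up the extract.

The support for this is thin and rests on spiked tea, so I will also prepare wetted portions with the same acetonitrile volume. For each preparation, I will divide the raw area of a blank spiked before extraction by that of one spiked afterward. Correcting with the labeled standards would conceal the loss, since they get lost too. Water goes back in only if my own numbers favor it.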